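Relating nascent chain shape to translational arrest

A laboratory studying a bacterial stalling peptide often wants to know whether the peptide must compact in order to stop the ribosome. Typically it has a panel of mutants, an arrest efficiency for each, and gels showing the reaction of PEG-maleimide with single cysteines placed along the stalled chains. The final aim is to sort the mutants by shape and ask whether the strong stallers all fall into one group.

The labelling of exposed cysteines levels off well short of completion, at a height peculiar to each construct. An extended mutant may plateau near a quarter and a compact one near half. Sorting by raw signal can thus put mutants in the wrong groups and reverse the apparent relationship between shape and arrest.

Shape should be assigned from the position at which protection begins. For each mutant, plot the background-corrected fraction f = shifted/(shifted + unshifted) against distance from the P site, using identically labelled samples covering about 20 to 45 residues. Add positions until both a floor and a plateau appear. Divide by that mutant's plateau and record the interval containing the halfway crossing. More protected residues indicate greater compaction. Verify protection by RNase release, and calibrate with compact and extended references, because experience with these boundaries is limited to one peptide.

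Only then should the intervals be plotted against independently measured arrest. The two need not agree, since extended mutants can stall and regained compaction may bring back only part of the arrest.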